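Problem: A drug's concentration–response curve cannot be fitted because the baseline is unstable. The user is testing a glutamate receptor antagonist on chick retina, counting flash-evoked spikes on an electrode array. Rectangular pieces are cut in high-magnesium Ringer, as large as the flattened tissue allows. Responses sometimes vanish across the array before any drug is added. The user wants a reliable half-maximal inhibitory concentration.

Suspect spreading depression starting at a corner. These waves suppress chick retinal responses and can masquerade as drug inhibition, so renormalising the counts will not rescue the curve. High magnesium does not reliably prevent them. Prepare fresh pieces about 2–3 mm wide with all corners rounded away. Leave out anything that folded, even at the expense of electrode coverage. Begin dosing only once flash responses hold steady. The remedy is based on experience rather than controlled testing, so look for a moving milky front and trace where it starts.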